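Preserving soft material can change the very arrangement it is meant to hold. I have been reading about two examples.

Isolated nerve terminals clump when fixed in suspension with formaldehyde, even briefly and in the cold, probably because its reversible reactions keep linking them. They then measure too large, and unrelated particles stuck together can pass for synapses.

In fruit flies, the endings of certain clock neurons carry fine protrusions that vanish on fixation, probably because thin membrane structures are poorly stabilised. The overall branching still looks right. So a preparation can add a feature or subtract one, and its own appearance won't reliably tell me.

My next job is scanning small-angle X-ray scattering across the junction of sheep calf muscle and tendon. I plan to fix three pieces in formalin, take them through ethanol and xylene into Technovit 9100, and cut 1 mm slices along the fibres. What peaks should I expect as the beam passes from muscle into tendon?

Everything I see will have come through one chemical route, and such routes can spare one structure while altering its neighbour. An intact-looking tendon could be my fly branching, with its collagen peaks as the missing protrusions. An altered filament spacing would be my false particle size. I could end up calling healthy tendon disordered.

The match stops at the responsible step. Formalin alone leaves these peaks near native, so changing fixative isn't my remedy.

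What I couldn't have deduced is that, in bovine muscle, Technovit embedding can abolish collagen peaks while both myofilament peaks persist at about 1.4 times native q. Mechanical strength doesn't predict survival, and nobody knows the mechanism. The evidence is thin, so I only suspect the same in sheep.

I'll first scan fresh tissue, a piece stopped after xylene, and an embedded piece. I'll start the embedded muscle fits at the fresh positions divided by 0.7, and fit collagen only if summed meridional profiles show orders of a 64–67 nm period. For the tendon's period, I'll keep a piece in formalin alone.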